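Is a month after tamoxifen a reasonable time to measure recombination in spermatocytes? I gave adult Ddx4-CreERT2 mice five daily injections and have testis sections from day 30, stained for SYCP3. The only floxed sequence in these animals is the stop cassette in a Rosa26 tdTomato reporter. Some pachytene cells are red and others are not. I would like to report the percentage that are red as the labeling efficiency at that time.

Yes. Divide red pachytene cells by all pachytene cells across many tubules, and report a value for each mouse.

A month's delay misleads when recombination removes something spermatocytes need. The affected cells can then die without replacement, leaving mainly escapers, so you would have to look within days of dosing. Your mice lose only a stop cassette, which should leave labeled and unlabeled cells equally able to survive and develop. Nothing is selectively removing the red cells, and your day 30 percentage is a fair measure of labeling.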